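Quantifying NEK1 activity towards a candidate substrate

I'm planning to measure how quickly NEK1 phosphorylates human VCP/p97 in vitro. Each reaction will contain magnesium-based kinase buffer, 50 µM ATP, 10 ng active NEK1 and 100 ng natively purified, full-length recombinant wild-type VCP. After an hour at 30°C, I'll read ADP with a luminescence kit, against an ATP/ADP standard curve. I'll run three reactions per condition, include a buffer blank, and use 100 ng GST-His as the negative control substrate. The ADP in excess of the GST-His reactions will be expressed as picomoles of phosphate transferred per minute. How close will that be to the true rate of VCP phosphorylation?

An ADP luminescence assay counts all ADP formed, whether the phosphate went to a protein or to water. VCP is itself an AAA+ ATPase, and native wild-type protein will hydrolyse ATP in your magnesium buffer without any NEK1. GST-His has no such activity, so subtracting it leaves VCP's contribution intact.

Your 100 ng of VCP is about 1 pmol of subunits, so complete phosphorylation at one site would yield about 1 pmol of ADP. Even at a rough rate of one to a few ATP molecules per subunit per minute, its own hydrolysis would yield tens to hundreds of picomoles in an hour.

Your figure will therefore greatly overestimate phosphorylation, plausibly by a hundredfold or more, and would look positive even if VCP were not a substrate. A VCP-only reaction will expose this, but subtracting so large a background will not reliably recover the kinase signal. Instead, use [γ-³²P]ATP, separate the proteins by SDS-PAGE and quantify label in the VCP band over a short time course, with no-kinase and kinase-dead controls.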